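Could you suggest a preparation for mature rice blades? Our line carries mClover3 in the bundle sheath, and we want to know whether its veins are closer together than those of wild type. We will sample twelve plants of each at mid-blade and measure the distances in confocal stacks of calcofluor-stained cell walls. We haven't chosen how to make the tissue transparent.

Making tissue transparent means extracting material, and extraction can claim vulnerable bystanders. Similarly, a protease meant for bacterial surfaces can digest internal proteins if the envelope leaks. In rice, mClover3 can fade in ClearSee unless the blade is scraped and fixed for three hours, although 1.5 hours is enough for tdTomato.

That misleads you only if your answer depends on the reporter. Yours comes from stained walls, and the veins will be just as far apart if every trace of mClover3 goes.

Use the ordinary preparation for both genotypes. Fix 5 mm segments in 4% formaldehyde with 0.1% Silwet L-77 for 1.5 hours under cycled vacuum, and wash twice in PBS. Clear in ClearSee for up to four weeks, changing it every one to three days, then stain and measure.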